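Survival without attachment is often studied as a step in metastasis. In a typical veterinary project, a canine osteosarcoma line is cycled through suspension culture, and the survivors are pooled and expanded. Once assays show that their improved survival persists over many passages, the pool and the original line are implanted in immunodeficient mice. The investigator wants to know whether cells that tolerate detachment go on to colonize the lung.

Counting lung nodules cannot settle this question. A pool can keep its trait for months while harboring many parental-like cells, and these may found almost all the lesions.

Begin by finding an inherited difference between the populations. Examine DNA content by flow cytometry, sort any distinct peaks, and profile their copy number separately. Where nothing distinguishes them, consider barcoding characterized clones.

The decisive measurement is the selected population's fraction of canine tumor cells, taken first in the implanted suspension and then in each primary tumor and accessible nodule. Collect tissue unfixed, and exclude mouse cells from the denominator. Run normal dog and mouse controls, and use a species-specific assay if their peaks overlap. Since ploidy can shift, verify ancestry with an independent marker.

Credit each lesion only to the populations it contains. A falling fraction indicates a disadvantage in this mixture and host, while the ability to grow alone must be tested with purified cells whose survival in suspension has been rechecked. If composition was never measured, report that the cells responsible are unknown.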